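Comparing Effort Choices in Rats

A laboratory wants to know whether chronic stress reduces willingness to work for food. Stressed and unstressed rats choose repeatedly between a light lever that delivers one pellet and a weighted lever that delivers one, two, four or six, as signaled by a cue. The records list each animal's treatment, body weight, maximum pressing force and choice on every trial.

The standard analysis pools all animals in a mixed logistic regression, but its normally distributed random effects may poorly represent rats that always press the weighted lever. If these make up a fraction p, and the others choose it at rate f, the group mean is p + (1 − p)f. A larger p raises the curve most at low reward and flattens it. A group can therefore look industrious for one pellet while most of its members underperform for six.

Plot each animal's choices by reward, marking always-hard and always-easy rats separately. Count them by treatment and apply Fisher's exact test. Then fit the same model with and without them, including treatment, reward, their interaction, and animal intercepts and slopes. Name the primary fit beforehand. From both, report contrasts with confidence intervals at each reward and for high minus low.

Because exclusion selects on the outcome, conflicting fits call for two findings: how common invariant choice is, and how the remaining animals differ.

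This concern comes from human research, where evidence is mixed, so let your own counts show whether it applies to rats.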